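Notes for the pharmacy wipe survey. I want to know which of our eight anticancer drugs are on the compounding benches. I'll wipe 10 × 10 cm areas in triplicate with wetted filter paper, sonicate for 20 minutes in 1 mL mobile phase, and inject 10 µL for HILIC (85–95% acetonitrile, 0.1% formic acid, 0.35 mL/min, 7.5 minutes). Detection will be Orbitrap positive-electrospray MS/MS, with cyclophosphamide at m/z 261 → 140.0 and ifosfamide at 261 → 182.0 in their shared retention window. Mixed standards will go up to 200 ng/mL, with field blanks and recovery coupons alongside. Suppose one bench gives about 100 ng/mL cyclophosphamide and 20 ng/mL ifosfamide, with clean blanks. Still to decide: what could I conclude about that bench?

These two drugs are isomers and elute together, so telling them apart rests on the fragments. Could the ifosfamide reading just be spillover from cyclophosphamide? That would require cyclophosphamide to give about a fifth of ifosfamide's response at 182.0, which their structures make implausible. Cyclophosphamide carries both chloroethyl groups on one nitrogen, and that unit gives the 140.0 ion. Ifosfamide carries them on separate nitrogens and loses chloroethylamine to give 182.0. Any minor cross-signal would be far too small to explain either reading, and the Orbitrap's accurate mass further limits interference.

Both values are below the top standard, and the clean blanks argue against contamination from the paper or handling. With a 1 mL extract, they correspond to 100 ng and 20 ng recovered from 100 cm². I'll correct these using the coupons, since incomplete wiping makes the raw figures low.

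The sampled areas of that bench are contaminated with both drugs, at about 1 ng/cm² cyclophosphamide and 0.2 ng/cm² ifosfamide before recovery correction.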